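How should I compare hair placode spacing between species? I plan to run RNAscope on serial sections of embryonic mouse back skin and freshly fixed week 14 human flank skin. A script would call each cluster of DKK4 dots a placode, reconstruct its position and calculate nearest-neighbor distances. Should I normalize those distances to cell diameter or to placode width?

Change the marker before choosing a denominator. DKK4 stains mouse placodes abundantly but is essentially undetectable in sections of uncultured human fetal torso skin. Your script would miss real placodes and might measure distances between background specks. An RT-PCR band offers no reassurance, since skin that doesn't stain still gives one.

Call placodes from EDAR in both species, using species-matched probes. FGF20 and SHH also mark human placodes. Avoid substituting KRT17, which isn't enriched in them.

If you also want to report DKK4, co-stain it with EDAR and set the background with a negative control probe. Reserve live pieces of the same specimen for about 20 hours on filters at 37°C in DMEM with 5% fetal bovine serum. Add either vehicle or 250 ng/mL WNT3A plus 500 ng/mL RSPO2, which induces strong staining in week 12 scalp. Signal in stimulated pieces lets you report blank native placodes as below detection.

Take your coordinates from EDAR in uncultured skin, and give spacing both in micrometers and in cell diameters.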